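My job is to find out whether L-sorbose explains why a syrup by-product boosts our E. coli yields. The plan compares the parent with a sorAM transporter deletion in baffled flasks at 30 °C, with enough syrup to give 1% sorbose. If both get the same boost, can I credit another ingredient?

I'd be shutting one entrance and measuring only the final yield. Whenever something else can maintain an outcome, what remains is easily misattributed. I'm reminded of a plant immune receptor that still associates with a pathogen protein after its recognition domain is deleted, because the rest of the receptor supports the association.

If another importer supplies my mutant's intact enzymes, I'll credit some other ingredient with sorbose's work. And sorAM mutants can grow on sorbose, probably through other phosphotransferase systems.

So I'll delete the reductase gene sorE, which stops that growth, and verify the block over 72 hours on sorbose alone. I'll also compare broth with and without pure sorbose, since inhibition of this mutant would inflate sorbose's apparent share of the boost.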